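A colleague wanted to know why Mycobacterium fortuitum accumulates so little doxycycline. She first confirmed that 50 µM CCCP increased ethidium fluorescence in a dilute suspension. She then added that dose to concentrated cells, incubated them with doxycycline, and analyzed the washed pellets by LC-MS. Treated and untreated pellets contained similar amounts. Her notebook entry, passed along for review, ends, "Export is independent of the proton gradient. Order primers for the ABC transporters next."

The entry should read "no detectable CCCP effect." Ethidium's response does not validate CCCP for doxycycline. Substrates may differ in sensitivity to the gradient, and dense cells might weaken the dose. Such misses are thinly documented, so she should match assay conditions and test proton-driven candidates genetically along with the ABC transporters.

I recommend 18–24 hours of inducible CRISPR interference per candidate, with a non-targeting control. Half of each culture then spends an hour in 4% paraformaldehyde to stop active transport. In ethidium controls, fixed at 2%, the CCCP response must vanish while a known wall defect remains visible.

She should calculate doxycycline accumulation as A = pellet signal / (initial medium signal × optical density), normalizing both signals to an internal standard. Live and fixed cells each need their own R = A(depleted) / A(undepleted), because fixation shifts the baseline. Across biological replicates, R above one in live cells alone suggests efflux, while elevation in both suggests a leakier envelope without excluding efflux.

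Before naming a pump, she should complement with guide-resistant active and inactive versions, similarly expressed with any operon partner. Only the active version should lower accumulation.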